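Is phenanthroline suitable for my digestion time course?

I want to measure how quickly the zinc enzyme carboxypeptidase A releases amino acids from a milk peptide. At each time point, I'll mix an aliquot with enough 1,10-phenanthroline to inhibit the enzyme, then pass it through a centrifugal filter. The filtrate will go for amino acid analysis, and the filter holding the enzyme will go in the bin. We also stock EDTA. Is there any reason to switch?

Two chelators can both inhibit an enzyme yet differ in whether metals revive it afterward. The isolated peptidase domain of ColT collagenase is rescued by zinc plus calcium following overnight EDTA, but not following phenanthroline. Reports vary among labs, so compare both whenever you need activity restored.

Your enzyme goes in the bin, though, and your measurement concerns products it has already released. Permanent and reversible inhibition serve you equally well, and phenanthroline is an established carboxypeptidase A inhibitor. Keep it and run your time course.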